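# A "genus-specific" fingerprint can include another genus

Primers described as genus-specific can amplify a relative whose product falls within the expected size range. This happens in ARISA, which identifies taxa by amplicon length, when the PnAll ITS1 primers for the diatom *Pseudo-nitzschia* are used in nested PCR on Alaskan seawater and sea ice. A common peak at 190 bp belongs to another diatom, *Fragilariopsis oceanica*. Its sequence matches the primers perfectly, which is the likely reason.

Counting every in-range peak as *Pseudo-nitzschia* therefore adds a false species wherever this peak appears, which doubles richness in a sample with one true species. It also shrinks every *Pseudo-nitzschia* proportion by the non-target share of the signal, while leaving ratios among the true species unchanged. The *F. oceanica* share tends to be higher in colder, saltier water, so the error varies between samples and could resemble an ecological gradient.

Unidentified peaks are a separate problem. Some match sizes predicted for other cold-water genera, but they could also be real *Pseudo-nitzschia*, so dropping them may undercount the genus.

A workable way to classify peaks is as follows:

- Calibrate sizes against sequenced products, because raw readings can be about 4 bp short. Keep 1 bp resolution, and confirm common peaks by sequencing.
- In Alaskan waters, assign *P. pungens* (142 bp), *P. obtusa* (147), *P. seriata* (150 and 151, two genotypes of one species), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). Size alone cannot exclude *P. australis* at 150 bp.
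- Assign 190 bp to *F. oceanica*, and leave other sizes unassigned, even to genus.
- Report *F. oceanica* and unassigned peaks separately as shares of total signal.

To see whether this matters in your data, calculate richness and proportions once with all peaks and once with only confirmed *Pseudo-nitzschia* sizes. If the values and environmental trends barely move, this choice does not affect your conclusions.

Nested PCR may make the peak more frequent. How common it is with one-step PCR, in other polar regions, or outside summer and fall isn't established, so do not assume it is absent. Using all peaks is fine when they are all confirmed targets, or when you report proportions of all amplified taxa and label them that way.

By default, expect *F. oceanica* in Alaskan Arctic profiles, classify peaks before counting them, and never count it as *Pseudo-nitzschia*. For richness and proportions, first try using only confirmed targets in both the count and the denominator. Label the results as covering confirmed species only, and report unassigned peaks alongside.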